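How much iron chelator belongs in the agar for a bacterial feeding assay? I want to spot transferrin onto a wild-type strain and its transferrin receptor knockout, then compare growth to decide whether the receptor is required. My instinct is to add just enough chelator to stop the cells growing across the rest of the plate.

Best answer: Use enough to stop the knockout growing on transferrin while wild type thrives. Stopping the lawn can take less. For Moraxella catarrhalis O35E on brain heart infusion agar, 20 µg/ml of the chelator Desferal clears the background but leaves the receptor knockout growing like wild type on human transferrin. Separation comes at 30–50 µg/ml.

Your system needs its own numbers, so plate both strains over a concentration series with protein and buffer spots. Add chelator if the knockout or background grows, and cut back if wild type fails. Settle where only wild type grows, and only on transferrin.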